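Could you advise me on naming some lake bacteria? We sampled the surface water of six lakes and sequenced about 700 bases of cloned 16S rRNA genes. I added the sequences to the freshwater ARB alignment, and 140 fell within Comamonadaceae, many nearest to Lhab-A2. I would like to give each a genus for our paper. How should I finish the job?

Rebuild the alignment first. These genera differ by so few bases that small errors in a curated alignment can misgroup its references, and bootstrapping cannot reveal that. Lhab-A2 appears to mix true *Limnohabitans* (LimD) with *Polaromonas* relatives, so its label does not establish a genus.

1. Export references spanning each candidate tribe. Add near-full-length sequences from cultured members of every neighbouring genus, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*.
2. Remove all gaps and realign references and clones together with MAFFT. This matters most, because frozen references keep their errors.
3. Select a model from the data and build maximum likelihood and Bayesian trees.
4. Repeat with the original alignment, and with everything trimmed to your region. Trust realigned groups supported at both lengths.
5. If a tribe splits, see which part your clones join.
6. Check probe sites where covered. LimD carries the R-BT065 and Rho-BAL47 targets, while the *Polaromonas* relatives lack both.

Name a genus where placement is stable and available signatures agree. Otherwise, report Comamonadaceae with the database label.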